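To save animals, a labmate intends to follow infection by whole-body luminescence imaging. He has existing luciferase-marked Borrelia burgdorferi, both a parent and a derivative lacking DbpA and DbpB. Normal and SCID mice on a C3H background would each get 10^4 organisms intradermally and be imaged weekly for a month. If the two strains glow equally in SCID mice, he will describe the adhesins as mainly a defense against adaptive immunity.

Using one inoculum throughout is conventional, but it can make this mutant look healthy in SCID mice, and a camera cannot reveal a burden difference that the dose has erased. The strains can draw level in that host at about 10^4 organisms, whereas the mutant lags at about 10^3. This dose dependence has not been rigorously documented. It is clear, however, that functional DbpA helps colonization even without adaptive immunity.

He should first image small SCID groups given each strain at 10^4 and 10^3, then confirm day 28 burdens by tissue qPCR, since faint signals may be below the camera's limit. A suitable dose infects consistently with the parent and leaves the mutant well below it.

He can retain 10^4 if both doses show the difference, should switch to 10^3 if only that does, and should go nearer the parent's infectious threshold if neither does. Normal mice must get the same dose, or host and dose become confounded. I recommend approving the pilot and deferring the full imaging series.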